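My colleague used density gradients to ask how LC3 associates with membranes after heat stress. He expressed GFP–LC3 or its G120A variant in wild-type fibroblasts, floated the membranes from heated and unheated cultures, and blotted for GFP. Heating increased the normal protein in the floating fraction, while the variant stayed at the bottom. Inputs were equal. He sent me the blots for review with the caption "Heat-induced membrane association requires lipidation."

That caption could mistake a preference for a requirement. These fibroblasts contain native lipidated LC3, which might keep the variant off membranes that would otherwise accept it. He should repeat the gradients with both constructs in ATG5-knockout fibroblasts shown to lack LC3-II, comparing each against its unheated control. If heat makes both float, association can occur without lipidation. If neither floats and the relevant membranes are still recovered, the caption is supported. Masking is not established for heat stress, but until he checks, he should leave the requirement undecided.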